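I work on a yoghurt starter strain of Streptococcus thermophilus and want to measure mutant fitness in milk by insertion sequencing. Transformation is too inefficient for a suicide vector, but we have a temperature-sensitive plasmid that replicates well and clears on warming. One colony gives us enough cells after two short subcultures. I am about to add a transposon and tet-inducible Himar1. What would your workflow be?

Your short expansion makes hyperactive C9, carrying Q131R and E137K, the right first choice. The aim is to use as much activity as the strain can tolerate until the library is made. Choosing a weak enzyme or adding a riboswitch as a precaution could cost you insertions and cloning time.

1. Build the C9 donor, along with transposon-only and transposase-only versions. C9 on temperature-sensitive plasmids can give tens of thousands of sites in some Gram-positive hosts, although that does not establish stability in your starter or over long passage.

2. Rehearse the entire expansion without inducer, under selection at the permissive temperature. Run both partial constructs and empty vector alongside, comparing growth and checking that the donor stays intact. Colonies alone are insufficient evidence, since leaked enzyme can excise the transposon or disrupt essential genes in every generation.

3. Keep C9 if the culture holds up. If the complete donor gives no colonies or declines while the controls thrive, change to E137K alone and add riboswitch control to the promoter. Repeat the rehearsal, holding Q131R alone and wild type in reserve.

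4. Pilot the induction, remembering that a lower dose or shorter exposure may reduce transposition. If you end up with two inducers, try each by itself as well as the pair.

5. Expand, induce, and warm the culture to clear the plasmid while selecting for the transposon. Sequence induced and uninduced material. Score distinct transposon-chromosome junctions, since leftover donor also produces transposon reads.

6. Compare separate transformants. A site that keeps appearing from just one founder may have arisen before induction, whereas one shared between founders suggests a hotspot.

7. Combine independent inductions until the site count levels off at adequate read depth. That pool is your input for the milk experiment.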